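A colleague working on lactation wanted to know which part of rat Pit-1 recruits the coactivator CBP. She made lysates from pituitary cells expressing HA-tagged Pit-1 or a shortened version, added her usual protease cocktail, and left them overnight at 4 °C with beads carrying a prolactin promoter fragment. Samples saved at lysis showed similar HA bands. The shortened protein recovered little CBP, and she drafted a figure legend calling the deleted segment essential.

The legend assumes that both baits lasted the night, which samples saved at lysis cannot show. A deletion can expose a region that invites degradation, and neither cold nor a routine cocktail reliably stops the proteasome. A vanished bait looks just like one that cannot bind.

She should repeat the experiment with 20 µg/mL fresh MG-132 added alongside the cocktail to all lysates, controls and binding buffers. Support for that dose is limited to one Oct4 truncation, so a pilot against DMSO should decide whether Pit-1 needs it. She can blot the entire mixture, beads included, at the beginning and end, then divide final by initial signal. Both baits and CBP should give values near one. Otherwise, she should shorten binding or adjust the inhibitors.

Two further checks matter. Site configuration can affect partner recruitment, so her fragment must support the interaction. The constructs may also alter CBP abundance, so she should divide bound CBP by input CBP, subtract that ratio for a control without tagged bait, and compare at similar bait recovery.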